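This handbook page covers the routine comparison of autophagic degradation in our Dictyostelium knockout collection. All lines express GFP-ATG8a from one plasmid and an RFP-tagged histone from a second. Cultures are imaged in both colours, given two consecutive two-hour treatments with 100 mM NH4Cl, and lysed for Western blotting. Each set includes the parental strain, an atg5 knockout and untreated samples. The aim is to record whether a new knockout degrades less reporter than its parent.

Use the standard free GFP measurement for these lines. When RFP and GFP are fused in the same ATG8a reporter, they can remain attached after cleavage, and a product near 54 kDa may have to be scored instead. Here RFP belongs to a separate protein. The autophagy reporter has a single fluorophore and cannot release an RFP-GFP pair.

1. **Write down the expected sizes.** Use the plasmid map and include the linker. GFP-ATG8a should run slightly above 40 kDa and released GFP at about 27 kDa, and knowing this prevents misassigned bands.

2. **Run each set together with equal protein loads.** A shared gel keeps transfer and detection comparable. Include the untreated samples, because they show how much product accumulated when NH4Cl slowed lysosomal digestion.

3. **Probe the 20–100 kDa range with anti-GFP.** One antibody then detects both the starting material and its product. The histone marker plays no part in this measurement.

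4. **Capture an unsaturated image.** Saturation of a strong full-length band would make the cleaved share look too large.

5. **Inspect the reference strains.** The treated parent should give a distinct 27 kDa band, and the atg5 knockout should give much less. This shows that the signal reports autophagy. If the two look alike, check strain identity, treatment and proteolysis during lysis before going on.

6. **Subtract background and calculate the index.** Use fraction cleaved = free GFP / (free GFP + intact GFP-ATG8a). Including both bands reduces the influence of unequal expression between lines.

7. **Compare matching treatments across independent cultures.** Record a repeatable fall relative to the parent as evidence of reduced autophagic degradation. Report it as a relative difference, because the amount of GFP depends on how quickly it is destroyed as well as how quickly it is released.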